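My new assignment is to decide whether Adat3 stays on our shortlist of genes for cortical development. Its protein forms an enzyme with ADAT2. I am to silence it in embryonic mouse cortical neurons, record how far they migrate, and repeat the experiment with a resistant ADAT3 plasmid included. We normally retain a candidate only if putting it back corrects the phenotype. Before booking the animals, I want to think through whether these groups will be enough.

They will not be enough. Resistant ADAT3 alone does not restore migration in these neurons, although the defect is on-target, so our rule would eliminate a real hit. ADAT3 together with active ADAT2 does restore it. I will express both from neuronal promoters, titrate ADAT3 with its partner present, and score before birth. Beside that group go a non-targeting control, knockdown with empty vector or each single subunit, and ADAT2 and the pair without knockdown. I will judge the candidate on the combined rescue and will not drop it over ADAT3 alone.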